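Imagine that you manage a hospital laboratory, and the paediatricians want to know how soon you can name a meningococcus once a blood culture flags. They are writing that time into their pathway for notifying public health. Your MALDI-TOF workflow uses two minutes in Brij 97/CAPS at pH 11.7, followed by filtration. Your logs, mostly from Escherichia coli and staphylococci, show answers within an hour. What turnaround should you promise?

Promise the subculture turnaround until you have shown that Neisseria meningitidis tolerates your preparation. Your logs describe other organisms. With meningococci you might miss half or more, apparently because the buffer bursts the cells and the filter then fails to hold them. Extra formic acid cannot extract what has gone into the waste.

Could E. coli stand in, since both are Gram-negative? No, because wall type predicts this poorly. Even thick-walled Cutibacterium acnes can fail completely.

Now, the evidence is slim and findings differ from place to place, so find out for yourselves. Using meningococcal precautions and a safety cabinet, process seeded bottles containing blood, with E. coli as your positive control. Make sure the colonies identify, which clears the database. If direct attempts keep failing, filter equal blood-free portions after buffer or saline. Compare the spectra, and divide the microscopic count retained after buffer by that retained after saline. Failure with buffer alone calls for different chemistry, validated afresh.

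Meanwhile, telephone Gram-negative diplococci immediately. Treatment and notification should never wait for a spectrum.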